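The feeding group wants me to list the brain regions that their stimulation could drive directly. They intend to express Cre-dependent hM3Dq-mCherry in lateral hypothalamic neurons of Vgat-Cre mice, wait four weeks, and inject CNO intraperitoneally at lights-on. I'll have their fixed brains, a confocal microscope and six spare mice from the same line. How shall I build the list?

The label already in those brains is part of the receptor. Whenever a tracer is physically coupled to something else, I see that thing's destinations, and they needn't include every part of the cell. Meanwhile, spikes started at the cell body travel down axons whether I can see them or not.

CNO could therefore drive GABA release in regions with no visible mCherry. I'd hand over too few targets, and the group might pin the feeding on whichever pathway was brightest.

The inhibitory fusion hM4Di-mCherry can underrepresent dopamine neurons' projections, probably because of how it's sorted, and antibody amplification doesn't cure that. I don't know that hM3Dq behaves likewise in the hypothalamus. Still, I can't strike a region off merely because little receptor shows there.

I'll give the spare mice the same receptor vector together with Cre-dependent, unfused GFP, keeping the group's receptor dose, injection volume, coordinates and four-week wait. After checking that red and green mark the same cell bodies, I'll stain for both and survey the targets with fixed settings for each channel. My table will have one column for axons and another for detectable receptor. Every region with green terminal fibers goes down as potentially driven, with actual changes in release left for functional testing.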